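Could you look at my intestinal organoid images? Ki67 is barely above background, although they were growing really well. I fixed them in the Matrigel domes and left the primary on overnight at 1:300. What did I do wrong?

I can't see any images here, but my best bet is that the Matrigel kept much of the antibody from reaching the organoids. Overnight at 1:300 is reasonable for many Ki67 antibodies, and growing organoids should have plenty of positive nuclei.

1. Remove the gel before fixing. Use cold Cell Recovery Solution for 30 to 60 minutes on ice, then let the organoids settle. Coat tubes and cut tips with 1% BSA, or you'll lose many to the plastic.
2. Permeabilize enough for a nuclear antigen. Try 0.5% Triton for an hour, keep 0.2% in the block and antibodies, and rock in primary for 24 to 48 hours at 4 °C.
3. Limit fixation to about 30 minutes in 4% PFA, since longer can mask Ki67. Your existing samples may respond to 20 minutes in pH 6 citrate at 95 °C.

To tell these apart, stain released and in-dome organoids side by side, including another nuclear antibody you trust. If both antibodies fail only in domes, it's access. If only Ki67 fails, try retrieval and 1:100, and check its species reactivity and your secondary. Paraffin sections with citrate retrieval are the dependable fallback.

Fix two or three days after passaging and judge by the buds, since differentiated regions are normally negative.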